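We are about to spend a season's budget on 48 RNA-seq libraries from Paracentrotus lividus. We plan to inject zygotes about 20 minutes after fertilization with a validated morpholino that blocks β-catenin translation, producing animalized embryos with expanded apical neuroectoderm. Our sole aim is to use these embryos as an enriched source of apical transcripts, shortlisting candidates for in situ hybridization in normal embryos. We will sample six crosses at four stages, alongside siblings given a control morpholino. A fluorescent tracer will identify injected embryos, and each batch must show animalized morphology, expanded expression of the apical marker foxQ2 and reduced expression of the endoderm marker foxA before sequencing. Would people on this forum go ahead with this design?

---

A season's budget is at stake, so I want to know how these libraries could yield a convincing list that was not apical.

My first doubt is timing. A translation blocker leaves maternal β-catenin protein intact, so injection after fertilization might act too late. But the morpholino is validated, and every batch must show animalization, expanded foxQ2 and reduced foxA. An ineffective knockdown would be caught before sequencing, and the tracer deals with missed injections.

Could sick or delayed embryos pass for animalized ones? They might lack a gut and express little foxA. Delay could even leave foxQ2 somewhat broad, since I know its domain normally narrows during development. Still, delay alone would struggle to reproduce the whole phenotype across stages, and loss of vegetal β-catenin signalling is a well-established route to expanded apical territory in sea urchins. The control siblings also cover the general effects of injection.

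What about individual transcripts rising for the wrong reason? Losing endomesoderm could enrich general ectodermal genes, and the morpholino could induce stress or off-target transcripts that the control does not. In the sequencing data, these could look just like apical genes. That would trouble me if the aim were to identify β-catenin targets or infer regulation. Here, though, candidates go to in situ hybridization in normal embryos, which directly separates apical transcripts from impostors. A false lead costs a probe and some time, without becoming a false conclusion.

I can also imagine missing apical genes that need signals from the tissues that have been lost. That limits completeness, but a shortlist does not have to be complete.

Finally, six crosses, four stages and two treatments do make 48 libraries. Comparing siblings accounts for much of the variation between parents, and the stages give both early regulators and later differentiation genes a chance to appear.

None of my doubts threatens the stated aim, and I am confident the design will give a useful shortlist. I would go ahead as written.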